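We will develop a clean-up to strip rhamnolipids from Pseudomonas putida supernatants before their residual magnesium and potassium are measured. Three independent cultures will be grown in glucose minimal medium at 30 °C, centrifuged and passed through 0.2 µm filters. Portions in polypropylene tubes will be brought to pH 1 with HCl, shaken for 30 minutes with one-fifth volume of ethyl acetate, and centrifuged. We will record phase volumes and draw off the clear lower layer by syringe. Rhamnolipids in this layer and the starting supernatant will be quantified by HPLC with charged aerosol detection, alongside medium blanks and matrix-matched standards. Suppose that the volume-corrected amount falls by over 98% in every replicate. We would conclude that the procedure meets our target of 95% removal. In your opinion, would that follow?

Charged aerosol detection responds to nonvolatile material leaving the column, so I need to ask whether the rhamnolipid peaks could shrink while the compounds remained in the sample. Acid hydrolysis is one route, since it would turn them into fragments eluting elsewhere. However, thirty minutes at pH 1 without heating should cleave little of either the glycosidic or ester bonds, and certainly should not account for a 98% fall. Protonating the carboxyl group and driving the molecules into ethyl acetate is a much more plausible explanation.

I next check that there really would be two phases. Ethyl acetate dissolves in water to roughly a tenth by volume, so adding one-fifth should leave a smaller but distinct upper layer, with medium salts helping separation. The lower layer is therefore the aqueous one, and recording volumes accounts for its dilution by dissolved solvent. Acidified rhamnolipid might also precipitate, gather at the interface or stick to the tube. That would matter for recovering the product, but it still counts as removal from the clear liquid you carry forward. Any droplets picked up by the syringe would make removal look worse.

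Could the measurement hide a residue? Salts and glucose give detector signals, but they should elute well ahead of rhamnolipids on a usual reversed-phase column, and the medium blanks would expose interference. Matrix-matched standards address the effects of acid and dissolved solvent, as well as the curved detector response. If extraction did nothing, I would expect nearly the starting amount to appear. The residue would have to be underestimated at least about two and a half times to turn a true failure into your result. Magnesium and potassium recovery is a separate question that this conclusion does not claim to answer.

I am confident that the conclusion would follow for these supernatants, and I would go ahead as planned. The risk that an artefact explains more than 98% loss in all three cultures appears small.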